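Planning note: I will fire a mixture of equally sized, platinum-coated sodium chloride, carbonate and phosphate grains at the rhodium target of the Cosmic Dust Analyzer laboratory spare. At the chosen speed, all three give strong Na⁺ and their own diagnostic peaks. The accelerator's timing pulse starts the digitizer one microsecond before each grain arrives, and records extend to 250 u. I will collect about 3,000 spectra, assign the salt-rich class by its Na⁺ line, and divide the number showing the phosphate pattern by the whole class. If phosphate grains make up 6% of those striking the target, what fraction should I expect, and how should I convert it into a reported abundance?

We start with 3,000 impacts, of which 6%, or about 180, are phosphate. The measured fraction will depart systematically from that only if the salts differ in their chances of being recorded, entering the salt-rich class or being correctly identified.

Recording would be our main worry if acquisition were triggered by impact charge or an early ion peak, because composition could then decide which spectra were lost or truncated. Here the accelerator starts the digitizer before every arrival, so that selection does not operate. All three salts also give strong Na⁺, so all enter our denominator, and unequal ion yields do not matter when we count each spectrum once.

For the numerator, we need the phosphate pattern to be present and within the record. Its presence at this speed is given. The expected sodium phosphate ions, such as Na₂PO₃⁺ at 125 u and Na₄PO₄⁺ at 187 u, fall comfortably below 250 u. Rhodium at 103 u and platinum around 195 u add lines, and carbonate gives a nearby peak at 129 u, but even at modest resolution these should not imitate or erase a pattern of several peaks. The accelerator might transmit the three powders unequally, but our 6% already refers to grains striking the target.

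That leaves counting error. The binomial standard deviation is the square root of 0.06 × 0.94 / 3,000, or 0.43 percentage points, equivalent to about 13 spectra.

We should therefore expect about 6%, with roughly 95% of runs falling between 5.2% and 6.8%, and little risk of appreciable selection bias. We can proceed as planned and report the phosphate count divided by the salt-rich count, with its binomial interval, directly as the number abundance among impacting grains. No correction factor is needed.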